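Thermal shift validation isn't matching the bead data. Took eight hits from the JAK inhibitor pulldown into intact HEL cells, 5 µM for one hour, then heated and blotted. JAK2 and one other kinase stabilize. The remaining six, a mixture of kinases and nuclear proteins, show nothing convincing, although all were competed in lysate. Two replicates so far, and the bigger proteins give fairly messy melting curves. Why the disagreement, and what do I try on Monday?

Most likely, several of the six are passengers and others bind without shifting. Bead competition removes whole complexes, so the nuclear proteins may never touch the drug, while large proteins often give little thermal shift even when bound. The kinases may also be weak targets that lose out to millimolar ATP in cells. JAK2 stabilizing shows that the drug gets in and the assay works.

On Monday, treat live cells for an hour with DMSO or 0.05, 0.5 and 5 µM drug, lyse quickly in minimal volume, and do the pulldown without adding more drug. Lost capture supports cellular engagement regardless of melting behavior, although fast-dissociating targets can be missed.

Alongside, run the thermal shift in lysate with 20 µM drug, heating for three minutes and keeping JAK2 as the control. A shift only in lysate points to ATP competition or limited exposure in cells. No shift in either setting remains inconclusive. For cleaner data, use triplicates at one temperature where about 70% of the protein is lost, and check that the nuclear proteins are soluble in unheated samples.

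To identify passengers, compete with a structurally unrelated JAK inhibitor, since proteins that follow a kinase with both drugs probably ride on it. If the nuclear hits include BRD2, BRD3 or BRD4, especially together, treat them as putative direct binders even without a shift, because kinase inhibitors can occupy their bromodomains. Compete with the BET inhibitor JQ1 and check that they leave the beads while the kinases stay. For kinases still unresolved, switch to NanoBRET or a substrate phosphorylation blot rather than more melting curves.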